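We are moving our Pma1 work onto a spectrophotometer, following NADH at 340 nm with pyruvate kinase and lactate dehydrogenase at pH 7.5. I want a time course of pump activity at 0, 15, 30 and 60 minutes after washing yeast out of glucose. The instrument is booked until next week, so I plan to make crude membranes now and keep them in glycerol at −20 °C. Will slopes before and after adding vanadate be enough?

No. Move the membrane preparation to your instrument day. By an hour without glucose, Pma1 may be down to a fifth of its starting activity, and frozen storage costs around half even with glycerol. Your late samples could fall below detection. They would still show vanadate-sensitive slopes from oligomycin-sensitive enzymes, creating a plateau that looks like residual pump activity. A continuous readout cannot tell which enzyme made the ADP.

For every time point, run replicate cuvettes with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Use the fresh, unstarved sample as the positive control, and add ADP to spare cuvettes to confirm that the coupling enzymes tolerate both inhibitors.

Convert slopes using 6.22 per mM per cm for NADH, then normalize to protein. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate, assuming no oligomycin-resistant transporter is present. Plot differences smaller than replicate variation as undetectable.

Storage losses are only roughly known and may be smaller at −80 °C. Rerun a frozen portion later to learn what your conditions allow.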